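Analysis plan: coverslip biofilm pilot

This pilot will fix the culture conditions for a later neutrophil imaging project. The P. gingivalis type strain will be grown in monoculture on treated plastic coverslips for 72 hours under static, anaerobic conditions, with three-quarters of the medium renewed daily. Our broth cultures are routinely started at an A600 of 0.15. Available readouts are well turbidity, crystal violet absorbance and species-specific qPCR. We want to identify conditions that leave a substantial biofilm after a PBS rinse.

The reference condition will be a starting A600 of 0.01, which is sufficient to establish a biofilm under daily feeding. We will not adopt our broth density by default, because heavier seeding can diminish or abolish attached growth in this system. As that effect is supported only by informal observation and has no known threshold, we will also test 0.003, 0.03, 0.1 and 0.3.

Each of three independent cultures will supply all five densities. Inoculum volumes will be calculated as target A600 multiplied by final volume and divided by stock A600.

The primary outcome will be crystal violet retained after one gentle rinse, minus the value for a medium-only coverslip. We will plot it against density for each culture, without assuming a rising relationship, and select the density with consistently highest retention. The qPCR result will serve as corroboration only, since dead cells and extracellular DNA contribute to it.

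Turbidity will be used to interpret failures. Unstained coverslips from cloudy wells will prompt a lower inoculum before any increase. Unstained coverslips from clear wells will prompt checks of culture viability and anaerobic conditions.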